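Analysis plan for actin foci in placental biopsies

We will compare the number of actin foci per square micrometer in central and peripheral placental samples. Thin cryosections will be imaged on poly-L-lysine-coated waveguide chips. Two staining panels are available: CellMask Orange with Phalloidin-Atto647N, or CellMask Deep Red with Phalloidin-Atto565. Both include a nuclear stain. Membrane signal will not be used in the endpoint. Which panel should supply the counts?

Neither panel will be used as written. On these chips, either can generate dense bright surface spots that could be counted as actin foci, so choosing between the fluorophores offers no protection. The spots remain unexplained, but phalloidin does not produce them when the membrane dye is absent. Any co-stained sections will serve only to identify large anatomical features, accompanied by single-stain controls and inspection of tissue-free chip. All counts will come from sections labeled with Phalloidin-Atto565 and the nuclear stain, with CellMask omitted.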